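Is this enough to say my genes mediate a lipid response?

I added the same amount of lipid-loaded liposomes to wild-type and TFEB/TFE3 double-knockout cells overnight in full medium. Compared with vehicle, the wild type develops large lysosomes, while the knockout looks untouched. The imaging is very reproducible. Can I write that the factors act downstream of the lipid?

Not yet, because your knockout may never have received it. These cells can internalize less even when fed, although findings differ among labs, so check yours.

Run several doses and times, including early points and higher knockout doses. Wash, measure the lipid, and calculate load as treated minus vehicle content, each per milligram of protein. Then compare responses at doses giving equal loads. One shared response-versus-load curve points to delivery, whereas separate curves support a downstream role. If loads never overlap, the question stays open. Rescue alone could simply restore uptake.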